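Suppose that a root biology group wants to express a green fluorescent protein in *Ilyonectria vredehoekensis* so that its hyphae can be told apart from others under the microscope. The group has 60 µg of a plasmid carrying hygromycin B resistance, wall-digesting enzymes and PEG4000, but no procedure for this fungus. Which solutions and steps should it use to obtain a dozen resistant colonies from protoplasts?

The decisive choice is to put mannitol in both the protoplast buffer and the PEG solution. At 200 g/L it gives about 10–40 transformants per 10 µg of plasmid, with some allowance for a different isolate, whereas the customary sorbitol or sucrose gives almost none. This fungus regenerates several times better on sucrose, so choosing by regrowth leads to the wrong buffer. Sorbitol fails at the same nominal molarity as mannitol, which makes the identity of the sugar a likelier explanation than osmotic strength.

1. Make STC from 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0), with water to 1 L. Warm it as needed and check for crystals.
2. Prepare 40% PEG4000 in this STC. Both 20% and 60% give next to nothing.
3. Make TB3 with 3 g yeast extract, 3 g acid-hydrolyzed casein and 220 g mannitol per litre.
4. Digest 72-hour mycelium for 3 hours at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in NaCl osmoticum.
5. Collect the protoplasts and suspend them in STC at 2 × 10⁷/mL.
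6. Mix 200 µL with 10 µg plasmid and leave on ice for 30 minutes.
7. Slowly add 1 mL PEG solution, and leave on ice for 30 minutes more.
8. Allow overnight recovery at 20 °C in 5 mL TB3.
9. Embed in 20 mL TB3 containing 9 g/L agar and 10 µg/mL hygromycin B.
10. Transfer colonies to potato dextrose agar with 25 µg/mL hygromycin B.

A single reaction could fall short of a dozen colonies. The group should run two in mannitol, with a no-DNA control, and hold the remaining plasmid in reserve.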